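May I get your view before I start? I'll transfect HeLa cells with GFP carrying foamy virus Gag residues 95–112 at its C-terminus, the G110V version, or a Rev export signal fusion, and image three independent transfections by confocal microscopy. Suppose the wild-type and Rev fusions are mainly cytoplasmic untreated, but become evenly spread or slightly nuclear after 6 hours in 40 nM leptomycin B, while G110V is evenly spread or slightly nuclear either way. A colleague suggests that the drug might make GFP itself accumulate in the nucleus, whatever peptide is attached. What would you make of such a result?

Leptomycin B covalently modifies CRM1 and prevents it from binding leucine-rich export signals. GFP is not an appreciable CRM1 cargo, and at roughly 29 kDa with this peptide it diffuses through nuclear pores. Without export, it should be evenly spread or slightly nuclear, exactly as described. For the colleague's explanation to hold, the drug would have to drive GFP inward strongly enough to overcome continuing export. G110V carries the same GFP and is free to redistribute, yet does not shift, so any such effect is too small to matter.

The treatment also brings an alcohol vehicle and six hours of disturbed nuclear transport, which could stress cells and make the nuclear envelope leaky. That would flatten a cytoplasmic distribution without showing on the already diffuse mutant. However, the usual vehicle concentration is far too low to permeabilize membranes, and this exposure is conventional for HeLa cells. Gross damage is unlikely in cells with normal morphology, and it would not explain why one substitution abolishes nuclear exclusion without any drug. Mounting and any fixation are shared across samples and would not readily create that pattern either.

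The result would show that residues 95–112 act as a transferable, CRM1-dependent nuclear export signal that G110V disables, with Rev confirming that the drug worked. Strong nuclear accumulation is not expected, because blocking export merely lets a small protein equilibrate. The experiment can proceed as planned, with matched vehicle in the untreated wells. Whether the signal operates in full-length Gag is a separate question.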